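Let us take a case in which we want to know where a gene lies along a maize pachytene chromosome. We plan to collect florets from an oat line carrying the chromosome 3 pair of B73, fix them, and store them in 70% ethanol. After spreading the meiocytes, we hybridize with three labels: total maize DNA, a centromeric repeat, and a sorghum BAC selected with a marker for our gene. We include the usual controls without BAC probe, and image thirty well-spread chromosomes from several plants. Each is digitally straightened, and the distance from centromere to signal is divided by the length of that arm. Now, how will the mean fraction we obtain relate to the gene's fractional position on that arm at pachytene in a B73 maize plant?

We would expect the two fractions to be nearly the same, since the chromosome carried in oat has the B73 sequence, with its centromere, genes and repeat blocks in the same order.

We might wonder, though, whether an oat nucleus packs that chromosome differently. A change in overall length would do no harm, because we divide by the arm's own length: a signal 18 μm along a 30 μm arm and one 12 μm along a 20 μm arm both lie at 0.60. To mislead us, oat would have to stretch one side of the gene much more than the other. Even a selective 10% lengthening of the entire segment between centromere and gene would move 0.60 only to about 0.62. Large regional differences are unlikely, because the pattern of compact and open chromatin largely follows the chromosome's own repeats and genes, and both grasses build their meiotic axes with similar machinery.

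We can therefore take our mean as a good estimate of the position in B73 itself, probably within a few hundredths of the arm's length.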